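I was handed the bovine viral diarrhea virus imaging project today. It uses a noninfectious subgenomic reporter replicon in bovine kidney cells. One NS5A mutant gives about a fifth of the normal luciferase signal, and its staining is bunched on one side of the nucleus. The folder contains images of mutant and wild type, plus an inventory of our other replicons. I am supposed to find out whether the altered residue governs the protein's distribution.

Could any struggling replicon look like this? I need two functionally unrelated mutants with equally reduced protein and replication, calculated as imaging-time luciferase over its four-hour value, relative to wild type. I'll image them beside my mutant and wild type, comparing punctum-to-nucleus distances per cell. If only mine bunches, low replication alone cannot explain it. If the controls bunch too, specificity is unproven. Plasmid expression could change the pattern itself, so either outcome would need checking in replicating cells. The evidence comes from hepatitis C and is mixed, so I'll check that this works here across independent runs.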